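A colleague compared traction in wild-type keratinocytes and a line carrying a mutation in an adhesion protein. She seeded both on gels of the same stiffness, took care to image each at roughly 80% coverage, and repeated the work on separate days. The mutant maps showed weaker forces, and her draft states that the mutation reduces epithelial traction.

Her conclusion holds only at 80% coverage, however careful the matching. Wild-type traction may fall nearly threefold at closure, leaving an unchanged mutant as the stronger puller. How widely this happens is unknown, so she should check.

She should grow both genotypes side by side to 80% and to full closure, varying seeding to keep culture time equal. Within each experiment, she should calculate ln(mutant/wild-type traction) for both states and subtract, then put a confidence interval on that difference across experiments. Plotting absolute traction against coverage will reveal which genotype changes.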